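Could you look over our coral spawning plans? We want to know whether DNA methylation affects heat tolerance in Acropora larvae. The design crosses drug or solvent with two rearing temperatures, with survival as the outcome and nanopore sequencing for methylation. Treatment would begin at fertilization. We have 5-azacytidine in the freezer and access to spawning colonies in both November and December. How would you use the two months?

Spend November choosing the drug. Azacytidine can poison invertebrate embryos while scarcely demethylating them, which could masquerade as lost heat tolerance. Split at least three crosses among solvent, azacytidine, zebularine (10–100 µM) and GSK-3484862 (around 5 µM). The last can strongly demethylate anemone embryos without visible harm, but needs checking in your coral. Compare nanopore CpG methylation between siblings, and select the lowest consistently effective dose that preserves gastrulation and larval form. In December, use about 8(s/d)² + 2 crosses to confirm demethylation, where d and s are the paired losses' mean and standard deviation. Detecting survival effects may require more.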